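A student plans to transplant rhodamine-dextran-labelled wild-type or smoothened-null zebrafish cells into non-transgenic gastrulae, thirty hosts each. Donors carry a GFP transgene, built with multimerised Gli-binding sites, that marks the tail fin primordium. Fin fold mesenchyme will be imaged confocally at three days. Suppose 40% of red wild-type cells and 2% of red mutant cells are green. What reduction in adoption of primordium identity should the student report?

My first instinct is to divide 2 by 40 and get a 95% reduction, but I need to ask what makes a cell green. This transgene is driven by Gli-binding sites, so it reports Hedgehog signal transduction. It marks the primordium in normal fish because those cells are responding to Hedgehog. Smoothened is required within each cell for that response, so a mutant cell should be dark whether it has become primordium or not.

How much could that matter? If mutant cells joined the primordium at exactly the wild-type rate, I would still expect almost none to be green. The effect can therefore account for the whole difference. Wild-type neighbours cannot rescue it, because they supply ligand and the defect lies in receiving it. The remaining 2% could reflect leaky expression, residual maternal Smoothened or misassigned cells.

I also wonder whether the red label could rescue the measurement. It shows where donor cells ended up, but the hosts carry no marker outlining the primordium, and red fin fold mesenchyme need not belong to it. Position would be suggestive, though the green fraction would remain uninformative about fate. Hedgehog may really be needed for this identity, but these numbers cannot distinguish that from simple reporter silencing.

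So I would report no figure for reduced adoption of primordium identity. The supported statement is that Gli reporter positivity fell from 40% to 2%, a 95% relative reduction, as expected for cells lacking Smoothened. To measure fate, the student should score donor cells with a primordium marker whose expression does not directly depend on Gli, ideally in hosts with the primordium labelled in a third colour, and follow their contribution to the developing fin with a permanent lineage label.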